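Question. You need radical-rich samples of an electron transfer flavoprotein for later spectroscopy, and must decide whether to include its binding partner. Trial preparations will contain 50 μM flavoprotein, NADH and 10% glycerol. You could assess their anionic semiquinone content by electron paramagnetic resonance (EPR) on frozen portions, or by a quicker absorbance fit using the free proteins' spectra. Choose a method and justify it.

Model answer. The quicker method locks part of its model to values obtained outside the mixture being studied. When a locked part is wrong, the unlocked parameters shift to make up the difference. Pollutant uptake by plastics illustrates this: a curve with no allowance for the initial burst returns an inflated rate, and can put materials in the wrong order.

Here the radical's spectrum is locked and its concentration is unlocked. Crediting bound radical with too much absorbance shrinks the calculated amount. Since only the preparation containing partner suffers this error, the richer recipe might be rejected.

EPR is the better choice. Association with a partner can reduce semiquinone absorbance while improving its yield, for reasons not yet established. I would freeze matched endpoints of both recipes and compare their double integrals with 5–80 μM semiquinone standards, all recorded under the same nonsaturating conditions. I would also measure resting protein for background signal. To size the optical effect, I would add partner to dithionite-generated semiquinone, without further reductant, and compare with the dilution-corrected sum of their spectra. The recipe would be chosen on the EPR count.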